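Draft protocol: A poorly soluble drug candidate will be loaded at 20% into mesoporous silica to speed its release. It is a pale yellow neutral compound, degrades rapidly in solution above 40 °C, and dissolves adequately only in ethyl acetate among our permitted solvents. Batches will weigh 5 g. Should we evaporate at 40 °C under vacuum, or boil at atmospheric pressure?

Comments: The drug must enter pores while its solvent is being withdrawn. Cool solutions generally saturate earlier, which can let crystals form first. This probably explains why fenofibrate releases faster when loaded at the atmospheric boil, with vacuum kept for final drying.

That advantage requires a drug that survives the heat. Yours would degrade at ethyl acetate's boiling point of 77 °C, and no lower-boiling solvent is open to you. The customary 40 °C is already the highest temperature it tolerates, so take the first option.

1. Dissolve 1 g of drug and add 4 g of silica.
2. Rotate in a 40 °C bath under enough vacuum for steady distillation.
3. Once the liquid has gone, dry below 10 mbar and check residual solvent.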